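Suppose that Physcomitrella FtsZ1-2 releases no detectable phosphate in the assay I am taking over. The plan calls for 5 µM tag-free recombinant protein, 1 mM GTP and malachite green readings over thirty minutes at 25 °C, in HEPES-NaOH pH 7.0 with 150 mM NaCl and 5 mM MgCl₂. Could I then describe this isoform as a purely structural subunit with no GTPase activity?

I would be drawing a negative conclusion from a single generic buffer. An enzyme can be silent because it lacks the chemistry or because its surroundings have disabled it, and a product assay gives the same blank for both.

These surroundings would push my rate downward twice over, through the pH and through the sodium. FtsZ1-2 is slow even when working, at a few tenths of a GTP per minute, so I could easily mistake a living enzyme for a dead one.

Both it and FtsZ2-1 aggregate near neutrality, and sodium inhibits them. Piling in potassium instead would also precipitate them. There is no established explanation, and switching to a stromal or Arabidopsis recipe is a poor bet.

I need protein kept alkaline throughout purification, starting in glycine at pH 9.5. I will assay it at 7.5 µM in 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol, the sodium-free mixture in which both isoforms assemble with GTP. Before interpreting any rate, I will subtract a protein-free blank and confirm that an aliquot without GTP stays in the supernatant when spun.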